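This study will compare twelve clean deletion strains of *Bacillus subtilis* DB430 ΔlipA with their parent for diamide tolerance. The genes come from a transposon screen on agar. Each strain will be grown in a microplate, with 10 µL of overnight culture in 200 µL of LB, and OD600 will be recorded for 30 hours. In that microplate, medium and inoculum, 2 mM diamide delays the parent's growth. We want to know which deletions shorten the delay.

Most people would simply use the established 2 mM, and that is the right choice here. A broth dose fails when it is carried over to selection of the heat-shocked library on kanamycin agar, where even a fifth of it allows no colonies within 40 hours. Our measurements stay in liquid, with the same medium, vessel and inoculum for which the dose was set. The genes' origin in a plate screen does not change that, and no new titration is needed.

We will run all twelve strains at 2 mM, with three parental wells on each microplate. For every well, we will record the time at which OD600 reaches 0.5. Wells that never get there will be reported as taking longer than 30 hours.

From the parental wells we will calculate the mean time and its standard deviation, and set the cutoff at the mean minus one standard deviation. Deletions that reach OD600 0.5 before that cutoff will be shortlisted as recovering faster under this exposure.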